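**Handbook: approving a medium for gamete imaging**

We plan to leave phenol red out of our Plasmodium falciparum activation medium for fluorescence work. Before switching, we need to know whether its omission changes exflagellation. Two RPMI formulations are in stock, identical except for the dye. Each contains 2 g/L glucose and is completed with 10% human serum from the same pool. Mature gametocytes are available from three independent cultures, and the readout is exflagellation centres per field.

Serum can conceal the effect of omitting an ingredient when it supplies that ingredient itself. This happens with glucose: 10% serum contributes about 500 µM, enough for full exflagellation. Glucose withdrawal therefore calls for about 0.1% serum, which adds little sugar while avoiding the erratic behaviour of serum-free preparations.

Human serum contains no phenol red, and both of these media are meant to contain ample glucose. Follow the standard procedure.

1. **Complete both media with 10% serum.** This supports dependable activation and cannot put the omitted dye back. Check that their pH matches, because pH influences activation.
2. **Divide each culture into two equal portions at 37°C.** Pairing accounts for differences in gametocyte maturity and number, while warmth prevents premature activation.
3. **Wash each portion three times in its assigned warm medium.** This dilutes away dye carried over from the culture. Keep handling brief and equal so that it does not favour either portion.
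4. **Activate in the same medium with 100 µM xanthurenic acid at room temperature.** Use equal final volumes so that cell densities match, and stagger the starts to leave time for counting.
5. **Count exflagellation centres at 20 minutes.** Examine the same number of fields on coded slides to limit observer bias. Exclude cells that have merely rounded up, since they may never release gametes.
6. **Divide each dye-free count by its paired standard count.** The standard medium already contains glucose and 10% serum, so it serves as the reference.
7. **Repeat for all three cultures before deciding.** A single pair cannot show how much the ratio varies. Adopt the new medium if the ratios stay near one, within the assay's usual repeatability, and add cultures if the scatter leaves this unclear.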